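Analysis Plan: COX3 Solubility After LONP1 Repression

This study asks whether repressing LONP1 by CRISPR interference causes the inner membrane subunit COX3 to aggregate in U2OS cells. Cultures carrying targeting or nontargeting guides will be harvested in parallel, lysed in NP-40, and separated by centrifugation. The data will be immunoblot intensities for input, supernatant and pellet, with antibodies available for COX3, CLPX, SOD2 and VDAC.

Every lysate will contribute paired measurements. One half will be sonicated on ice in NP-40 before centrifugation, and the other will be spun identically without treatment. The pairing is required because membrane proteins can pellet reproducibly after mild lysis yet be readily dispersed, which would inflate an estimate of aggregation.

The outcome is pellet/(pellet + supernatant), from equivalent loadings whose sum agrees with input. We will calculate the repressed-minus-control difference within each treatment and analyze total COX3 separately.

A sonicated run will qualify only if CLPX remains insoluble in repressed cells and SOD2 and VDAC are extracted. Prior evidence is too sparse to predict how COX3 will respond, so a pilot will increase pulses until its insoluble share stabilizes within those criteria.

A positive difference that persists after sonication will count as support for aggregation. A difference removed by sonication will be termed detergent-insoluble but sonication-sensitive, with no inference of native folding. Both estimates will be presented, because sonication may disrupt weak assemblies. Samples lacking a valid sonicated partner can establish only reduced extractability.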